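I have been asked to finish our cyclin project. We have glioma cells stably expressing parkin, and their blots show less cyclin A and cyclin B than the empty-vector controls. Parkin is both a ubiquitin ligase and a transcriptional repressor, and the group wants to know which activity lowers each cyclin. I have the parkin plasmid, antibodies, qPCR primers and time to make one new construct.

My first thought is C431A. But losing the catalytic cysteine can disable repression too, directly or through turnover of other transcription factors. C431S has this problem, and I cannot assume alanine escapes it. I could mistake an entirely transcriptional effect for degradation.

I will instead fuse a nuclear export signal (NES) to the N-terminus of intact parkin, moving it away from DNA, and compare it with empty vector (EV) and wild type (WT). I need imaging and fractionation to confirm nuclear depletion. The fusion may express poorly, so I will titrate WT to match.

Next I will measure both transcripts, checking that the fusion loses repression, and calculate R = (EV − NES)/(EV − WT) from normalized bands. Near zero supports repression. Near or above one means a cytoplasmic mechanism suffices, although WT may also repress. Intermediate values suggest both mechanisms or incomplete export.

Export would also remove nuclear degradation, and tags can alter ligase activity. Since evidence for this design is thin, I will corroborate with promoter occupancy, binding-site reporters, co-immunoprecipitation and half-lives.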